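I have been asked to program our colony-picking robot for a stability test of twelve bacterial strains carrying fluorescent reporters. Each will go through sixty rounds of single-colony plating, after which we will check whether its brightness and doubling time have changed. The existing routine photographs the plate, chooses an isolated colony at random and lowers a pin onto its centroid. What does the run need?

Different parts of a colony appear to reward different traits: endurance in the starved middle, speed at the rim. A pin that always hits the centroid could therefore breed slower, more stress-tolerant strains, which I would misread as instability. Aiming at the rim would just select the other way.

I will keep the random choice, but have each colony lifted whole, mixed in 1 mL of sterile buffered saline until free of clumps, and promptly replated. The effect's size in our strains is unknown, so I will run some centroid-picked lines alongside.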